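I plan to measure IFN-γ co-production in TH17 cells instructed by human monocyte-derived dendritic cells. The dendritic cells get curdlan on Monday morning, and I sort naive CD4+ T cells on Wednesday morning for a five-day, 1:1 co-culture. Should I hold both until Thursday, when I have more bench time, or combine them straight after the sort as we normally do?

Moving the meeting of two cell types can change the outcome if one is still assembling the signals that the other needs. With curdlan, mixing after only a few hours makes IFN-γ co-producers dominate the IL-17+ population, probably because TGF-β has not yet been activated. Had you been stimulating on Wednesday morning, I would be concerned.

Monday to Wednesday is already 48 h, however, an interval that allows TGF-β activation with these very cells and this stimulus. You have no need of a third day. Combine them straight after the sort, and give the 48 h priming time when you report total IL-17+ frequency and the co-producer fraction.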